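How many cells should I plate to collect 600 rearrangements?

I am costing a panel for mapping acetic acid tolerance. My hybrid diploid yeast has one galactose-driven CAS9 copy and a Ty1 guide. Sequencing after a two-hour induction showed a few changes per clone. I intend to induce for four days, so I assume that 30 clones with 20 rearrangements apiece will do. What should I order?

Budget for about 400 clones, because four days is unlikely to give more events per clone than two hours did.

Most cells that endure prolonged cutting have lost CAS9. The damage probably causes that loss, through loss of heterozygosity or of a whole chromosome, so survivors stop changing after a few events. They are still useful panel members, and you should keep any you obtain.

Use these two formulas:

Clones needed = desired rearrangements / rearrangements per clone.

Cells to plate = clones needed / surviving fraction.

Allow roughly three alterations per clone, leaving out aneuploidy, with about half being structural. That gives 600 / 1.5 = 400 clones, or more if every rearrangement must be distinct. With a pulse of two to four hours followed by glucose, most cells live, so plating about 600 should suffice. Continuous induction leaves roughly one per thousand, so the same panel would take about 400,000 cells. You would also need to flag the events that removed CAS9, since selection enriches them.

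I would pulse. These planning values are thinly supported across strains and guides, so substitute your own sequenced average before ordering.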